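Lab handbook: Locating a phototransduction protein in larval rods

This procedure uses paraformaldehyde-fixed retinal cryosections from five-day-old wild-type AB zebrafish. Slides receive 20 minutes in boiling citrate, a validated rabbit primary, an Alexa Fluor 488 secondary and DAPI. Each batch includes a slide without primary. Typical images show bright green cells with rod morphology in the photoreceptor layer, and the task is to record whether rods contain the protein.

1. Note the genotype. In reporter lines, YFP can outlast boiling and mimic 488 staining, although labs' findings vary and such lines need checking unstained before and after heating. These fish carry no reporter, so keep the usual green secondary.
2. Image the stained and no-primary slides at identical settings, because photoreceptors have some autofluorescence and secondaries can stick.
3. Locate the outer nuclear layer with DAPI so that you assign the signal to the right cells.
4. Score rods as positive when they clearly exceed the control, because the primary is validated. No further control is needed.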